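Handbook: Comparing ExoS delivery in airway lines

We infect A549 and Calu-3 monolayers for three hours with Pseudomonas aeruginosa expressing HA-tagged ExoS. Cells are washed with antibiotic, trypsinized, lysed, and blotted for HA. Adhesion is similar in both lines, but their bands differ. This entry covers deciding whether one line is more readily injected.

Most people would first divide each band by cell-associated CFU. That pools surface and internal bacteria. Trypsin spares ExoS from internalized bacteria, and equally binding lines can differ severalfold in uptake, even of Pseudomonas.

1. Infect chamber slides under the blot's conditions so counts correspond. Add an earlier time, because rounding hampers scoring.
2. Antibody-label bacteria before permeabilization, then fix, permeabilize, and relabel in another color. Internal bacteria carry only the second color. Stain actin and HA to spot ExoS around them.
3. Count both populations separately in roughly 150 cells per condition across independent experiments, since uptake varies.
4. Calculate A549/Calu-3 ratios for band intensity, internal counts, and external counts. A band following internal counts implicates uptake.
5. Repeat for every strain or treatment, because ExoS alters uptake. Check whether equalizing uptake equalizes bands.
6. Blot for the RalA shift, because abundant ExoS may not be reaching targets.

If signal follows uptake, report greater cell-associated ExoS accompanying greater internalization. This correlation cannot exclude additional injection differences. Similar or negligible uptake leaves injection a reasonable explanation.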